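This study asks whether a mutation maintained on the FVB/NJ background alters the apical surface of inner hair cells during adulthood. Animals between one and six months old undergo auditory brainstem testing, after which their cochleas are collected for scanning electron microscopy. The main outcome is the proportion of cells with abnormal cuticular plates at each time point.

Each mutant group will be compared with wild types of identical age, background, and cochlear position. A shared young reference would risk overcounting, since normal FVB/NJ plates can be enlarged and knobbed from approximately four months without poor hearing. As support is limited to one colony, we will first describe our own controls.

Those controls will determine separate criteria for apical area and knobs at a standard viewing angle. Bulges that remain uncertain will be classified by transmission electron microscopy of radial sections, because surface images cannot show whether the plate is intact. Continuous, evenly dense plates will count as normal regardless of overhang. Fragmented plates, or plates displaced to the cell margin, will count as abnormal.

Confocal evidence of microtubules within central gaps in actin and spectrin will be considered supportive once the normal pattern is verified in older controls. We will calculate affected cells over examined cells independently for plates and bundles, and plot each against frequency-matched amplitude loss. Preserved hearing will not be taken as evidence of unchanged plates.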